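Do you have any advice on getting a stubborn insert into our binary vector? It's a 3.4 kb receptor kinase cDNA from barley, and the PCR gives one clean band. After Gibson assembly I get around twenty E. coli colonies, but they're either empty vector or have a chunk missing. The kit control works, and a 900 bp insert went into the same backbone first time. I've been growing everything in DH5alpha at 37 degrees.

My best bet is that the insert is toxic to E. coli. Receptor kinases often are, through leaky expression, and recovering only empties and deletions fits that well. Repeat the assembly, transform NEB Stable or Stbl3, and recover and grow at 25 to 28 degrees. Wait two or three days and pick the tiny, late colonies. Keep cultures out of prolonged stationary phase.

Sequence three existing deletion clones meanwhile:

- Varied breakpoints or frameshifts suggest toxicity. If cooler growth fails, use a copy-reducing strain such as EPI400 or a low-copy backbone.
- Deletions between similar sequences suggest recombination, plausible with leucine-rich repeats. The stable strain should help.
- The same junction at an insert end each time suggests misassembly or a minor short PCR product. Gel purify the insert and redesign unique 30 to 40 bp overlaps.

Run a vector-only assembly too. If it gives similar colony numbers, redigest and gel purify the backbone. Use 50 to 100 ng with a twofold molar excess of insert.

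The most dependable fallback is a plant intron placed before or within the kinase domain, which stops bacteria making active protein. You can also electroporate the desalted assembly directly into Agrobacterium, though yields are low. Sequence the whole final plasmid, because a full-length survivor may carry an inactivating point mutation.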